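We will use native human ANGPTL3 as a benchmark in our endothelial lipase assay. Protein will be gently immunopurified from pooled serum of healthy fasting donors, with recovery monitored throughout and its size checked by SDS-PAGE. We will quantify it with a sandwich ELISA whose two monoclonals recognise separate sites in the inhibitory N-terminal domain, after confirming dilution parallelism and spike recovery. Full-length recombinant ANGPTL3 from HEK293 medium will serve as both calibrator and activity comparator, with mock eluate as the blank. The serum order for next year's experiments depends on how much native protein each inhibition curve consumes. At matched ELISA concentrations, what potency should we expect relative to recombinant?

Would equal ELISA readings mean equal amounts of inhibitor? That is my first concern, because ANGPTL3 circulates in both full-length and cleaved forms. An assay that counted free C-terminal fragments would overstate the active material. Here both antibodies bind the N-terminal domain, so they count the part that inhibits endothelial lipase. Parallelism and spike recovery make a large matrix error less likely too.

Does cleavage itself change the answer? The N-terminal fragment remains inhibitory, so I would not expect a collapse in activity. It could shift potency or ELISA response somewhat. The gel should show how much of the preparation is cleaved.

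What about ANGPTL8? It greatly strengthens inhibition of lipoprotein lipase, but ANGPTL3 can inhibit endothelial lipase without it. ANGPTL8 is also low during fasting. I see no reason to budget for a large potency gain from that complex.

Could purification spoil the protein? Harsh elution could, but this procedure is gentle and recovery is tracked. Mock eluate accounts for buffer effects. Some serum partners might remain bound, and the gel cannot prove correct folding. Can it show assembly? No, because SDS separates the chains. That matters for a coiled-coil protein, since an ELISA against two different sites counts a chain whether it is alone or assembled.

Do the two sources differ in that way? Reasoning cannot tell me, but limited experimental evidence suggests that they do. Inhibition of endothelial lipase requires trimers, judging from mutants that cannot form them. Recombinant protein is mostly trimer, while most serum ANGPTL3 appears to be full-length monomer. So expect lower native potency, probably requiring more than twice the ELISA mass, and possibly much more.

How could you count the active part? Use the same N-terminal monoclonal on both sides of the sandwich, with one portion biotinylated for capture and another labelled for detection. Capture occupies a monomer's only epitope, so only oligomers give signal. Calibrate with recombinant protein of known trimer content. Verify selectivity on size-fractionated serum, where spiked wild type should raise the early trimer peak and a monomeric mutant such as L124A should barely register.

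What should the order rest on, then? Divide the trimer needed for a recombinant curve by the trimer you recover per millilitre of serum. Until that is measured, allow severalfold more serum than the total ELISA suggests.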